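Two antibodies can disagree about one tube of refrigerated respiratory syncytial virus antigen. One finds plenty of F protein, while the other, specific for its original shape, finds much less. The protein has refolded unprompted. Any unstable form can similarly give way to its successor between preparation and measurement.

Exercise

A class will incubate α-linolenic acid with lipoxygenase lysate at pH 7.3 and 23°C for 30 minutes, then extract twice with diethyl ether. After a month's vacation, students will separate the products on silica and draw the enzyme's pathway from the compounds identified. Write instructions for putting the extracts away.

Solution

The vacation, like refrigeration of the antigen, lets an unstable form decay unseen. Here that form is the 15,16-epoxytriene. One might expect it to vanish in buffer as quickly as leukotriene A4, but some apparently reaches the ether extract intact. Whereas F changes by itself, this epoxide reacts with its surroundings, so solvent choice matters. Methanol slowly converts it to a 1:1 pair of 9-methoxy-16-hydroxy acids, which students would wrongly draw as a branch of the pathway.

Instruct them to use minimal acid, remove water and evaporate unheated. They should dissolve the residue in about 1 mL of dry acetonitrile and store it at −80°C under argon, in amber glass with a PTFE-lined cap. Because this advice rests on chemical reasoning alone, analyse one aliquot before the vacation and leave another in methanol. Afterwards, the acetonitrile sample should match the fresh profile, with any methoxy pair confined to the methanol aliquot.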